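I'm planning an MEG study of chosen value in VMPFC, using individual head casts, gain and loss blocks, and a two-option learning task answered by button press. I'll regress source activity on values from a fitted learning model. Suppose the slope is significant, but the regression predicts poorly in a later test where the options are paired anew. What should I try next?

Most people would blame head movement, but your casts keep that small. I'd look instead at a model that succeeds on familiar data while holding one possible contribution at zero. Free coefficients can cover for a wrong constraint until circumstances change. Molecular energy models with wrongly fixed single-atom energies do this: they score well near their training data, yet can turn unsampled barriers into dips, probably because they lack a deep binding well.

Your zero is on confidence. It rises with chosen value during learning, so the value slope may be too steep. New pairings can separate them, as when two good options leave someone unsure. You could then wrongly decide that value coding had changed. The evidence comes from fMRI, so treat this as a suspicion for MEG.

Rerun with a confidence rating, from 50% to 100%, after every choice and before any feedback. Z-score ratings and chosen value within participant and run, keeping gains and losses together. Fit both in one regression without orthogonalising, and compare the coefficients. If confidence was responsible, the value slope should shrink and prediction should improve.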